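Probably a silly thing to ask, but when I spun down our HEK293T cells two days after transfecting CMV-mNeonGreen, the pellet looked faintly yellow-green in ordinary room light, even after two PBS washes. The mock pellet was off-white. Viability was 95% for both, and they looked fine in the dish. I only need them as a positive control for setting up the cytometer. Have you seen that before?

That's normal, and it's a sign that the transfection worked well. HEK293T cells make so much protein from a CMV promoter that mNeonGreen can be visible by eye once they are packed into a pellet. It absorbs blue light and emits yellow-green, and it stays through washes because it is inside the cells. With an off-white mock and 95% viability, I'd go straight ahead.

The only catch is that they may be very bright on the cytometer. Use the 488 nm laser and the FITC/GFP filter, usually 530/30. Set your scatter and singlet gates with the mock, then run the transfected cells and lower the voltage or gain until the brightest are on scale. Rerun the mock at that setting to place the positive gate. A spread over several decades is expected after transient transfection.

If your real samples are much dimmer, choose the voltage to suit them, and next time harvest the control at 24 hours or dilute the plasmid about tenfold with empty vector. For compensation, use only on-scale events and match the fluorophore in your samples, since mNeonGreen, EGFP and FITC have different spillover.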